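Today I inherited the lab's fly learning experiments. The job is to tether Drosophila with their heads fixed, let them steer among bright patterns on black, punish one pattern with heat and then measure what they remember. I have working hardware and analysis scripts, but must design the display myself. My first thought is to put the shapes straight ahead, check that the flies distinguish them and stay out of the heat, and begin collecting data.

On reflection, both checks could pass with a display that produces no measurable memory. Discrimination changes little with elevation, and flies can escape heat without retaining a preference. Memory on black is much more sensitive to height and can vanish at eye level or below.

So my shapes belong 10–20° above the equator of the eye. I will start colors at +20° and give high-versus-low bars an average of +10°. Orientation cues can go at +20°, although the evidence there is weak. Multiplying the arena radius by the tangent of each angle gives the height above the eye.

Gluing matters too, since a raised head sees frontal patterns lower by roughly its pitch. I will set each head level against an eyepiece scale, with the clamp positioned as it will be during recording.

My rig may have a different optimum. I will assign separate flies to six evenly spaced elevations from −20° to +30°, run a Kruskal-Wallis test on heat-off scores of (safe time − punished time)/total time, and replicate the winner before committing.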